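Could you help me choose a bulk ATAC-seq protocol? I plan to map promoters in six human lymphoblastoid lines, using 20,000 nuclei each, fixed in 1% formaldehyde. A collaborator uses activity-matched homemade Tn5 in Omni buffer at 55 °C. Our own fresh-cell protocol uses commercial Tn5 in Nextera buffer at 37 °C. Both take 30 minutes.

Most people would fret about homemade enzyme, but yours is matched for activity and should perform alike. I'd look instead at the setting borrowed from differently prepared material, since materials needn't share a working range. A drug in an acid-resistant polymer can release well at the standard test pH yet poorly at the lower pH of a fed monkey's gut, where the polymer barely dissolves. Likewise, success with fresh nuclei doesn't vouch for 37 °C with fixed ones, and your promoters would look weaker than they need to.

Take your collaborator's protocol. Although 55 °C lowers transcription start site enrichment in native nuclei, it raises it about 1.5-fold in fixed ones. That rests on one line, so confirm it on a split sample. Then run all six at 55 °C for 30 minutes without shaking, allowing for slightly less enhancer coverage and for half or more of the reads being mitochondrial.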